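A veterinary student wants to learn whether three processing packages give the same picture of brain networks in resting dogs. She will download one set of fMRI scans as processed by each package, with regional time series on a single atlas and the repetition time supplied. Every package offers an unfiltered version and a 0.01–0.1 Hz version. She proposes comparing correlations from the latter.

Band-passing changes a series and sharply cuts power above the band.

**Why not trust the labels?** In human ABIDE I data without global signal regression, NIAK's "filtered" regional series are unfiltered duplicates. A similar fault here would confound package with filtering.

**How can she find out?** She should subtract each package's variants for several dogs. All zeros mean nothing changed. Spectra reveal whether both or neither drop above 0.1 Hz.

**What if a package's variants match?** After confirming across dogs, she should compare filtered series throughout if both drop, and unfiltered series if neither does.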